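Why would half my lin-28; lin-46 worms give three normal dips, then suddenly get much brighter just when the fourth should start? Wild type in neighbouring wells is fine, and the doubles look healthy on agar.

My best bet is that those worms enter the fourth molt but fail to shed the pharyngeal cuticle. In this double mutant, that can replace the dip with a steep rise, though why the light increases is unclear. The defect shows up in liquid, so healthy worms on agar don't rule it out.

Stop a run soon after the jump, recover worms from bright wells and from doubles with normal traces, and match each to its trace. Examine head and vulva by DIC. Failed shedding leaves old cuticle attached through the mouth plug, sometimes with the pharynx partly torn out. Vulval rupture also raises the signal, but usually follows a completed dip and leaves extruded gut or gonad. Retained late-stage embryos argue against immediate death, and may reflect starvation rather than a vulval defect.

If head and vulva are normal and the worms are pumping, they may instead have become adults after three molts. Check for adult alae just after the third molt, and confirm both alleles by genotyping.

For the next run, follow about 30 synchronized doubles individually on agar alongside the liquid cultures at the same temperature, including wild type and the lin-28 single mutant. Time the last molt on agar by watching pumping.

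Keep the first three molts from affected traces, and report the fraction affected and the culture conditions. Score confirmed shedding failures as three completed molts plus an attempted fourth, which means partial suppression of lin-28. For any that really burst, censor at the jump and treat the count as a minimum.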